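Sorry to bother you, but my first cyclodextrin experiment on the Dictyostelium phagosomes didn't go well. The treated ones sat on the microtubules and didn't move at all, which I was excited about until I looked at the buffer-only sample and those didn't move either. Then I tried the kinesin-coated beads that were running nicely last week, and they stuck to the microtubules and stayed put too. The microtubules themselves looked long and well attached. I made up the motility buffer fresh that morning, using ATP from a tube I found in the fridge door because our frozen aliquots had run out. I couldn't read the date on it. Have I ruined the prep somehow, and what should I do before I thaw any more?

Your prep is very likely fine, and the ATP is the main suspect. Without ATP, kinesin and dynein lock onto microtubules, just as you saw. The beads failing too points to the shared buffer, and your frozen phagosomes never touched it.

Leave them frozen while you test with beads:

- Make 100 mM ATP from powder, adjust it to pH 7 with NaOH, and freeze single-use aliquots. Borrowing a trusted aliquot is even quicker.
- Compare beads in the suspect buffer with and without 1 mM fresh MgATP. If they start moving, you have your answer.
- If they stay stuck, remake the buffer, checking the pH and magnesium (usually 2 to 5 mM). This also covers the possibility that the tube held something else, such as AMP-PNP.
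- If that fails too, borrow working buffer and prepare fresh beads, since last week's may have aged.

Once the beads run, thaw one aliquot and confirm that untreated phagosomes move before adding cyclodextrin. Keep the buffer-only sample alongside, with the same incubation time, and start each session with a quick bead check.

This run can't tell you anything about cyclodextrin either way, but your controls were exactly the right ones and saved you from a false result. Do retire that fridge tube so it doesn't catch anyone else.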